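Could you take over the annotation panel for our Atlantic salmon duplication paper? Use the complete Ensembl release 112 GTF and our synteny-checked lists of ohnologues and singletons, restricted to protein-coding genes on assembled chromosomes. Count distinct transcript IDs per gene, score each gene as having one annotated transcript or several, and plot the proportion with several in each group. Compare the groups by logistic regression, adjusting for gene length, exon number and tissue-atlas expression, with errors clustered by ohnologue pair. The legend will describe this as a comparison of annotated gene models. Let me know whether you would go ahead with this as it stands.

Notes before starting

The first thing I need to settle is what a transcript count means here. Ensembl's salmon models depend on the available sequencing evidence, so well-expressed genes have more chances to acquire a second transcript, and one annotated transcript does not prove one isoform. That would trouble me if the panel claimed a difference in biological splicing. The legend says annotated gene models, though, and expression is in the regression, so the measurement matches the claim.

Could the file itself flatten the outcome? A canonical-only or longest-isoform set would give every gene one transcript, but this is the complete GTF from a fixed release. Counting distinct IDs avoids counting exon rows repeatedly. Splitting at one versus several discards some detail, yet it answers the stated question and prevents a few heavily annotated genes from dominating.

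The salmon-specific worry is that regions which rediploidised late still contain very similar duplicates. These can collapse in an assembly or share ambiguously mapped reads, creating false singletons or uneven transcript support. Synteny-checked lists and the restriction to protein-coding genes on chromosomes deal reasonably with classification. Any remaining effect of mapping on transcript support is a property of the annotation, which is what we say we are comparing.

As for the model, longer genes with more exons offer more opportunities for alternative transcripts, and both quantities are included. The two members of an ohnologue pair share ancestry and structure, which clustering handles, with each singleton naturally forming its own cluster. There should be thousands of clusters, ample for stable errors. The plotted proportions are raw and the odds ratio is adjusted, so they may differ in strength without contradicting each other.

I see nothing that warrants changing the design, and I feel comfortably sure of that. I'll reply that I am going ahead as it stands, then build the counts, fit the regression and draw the panel.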